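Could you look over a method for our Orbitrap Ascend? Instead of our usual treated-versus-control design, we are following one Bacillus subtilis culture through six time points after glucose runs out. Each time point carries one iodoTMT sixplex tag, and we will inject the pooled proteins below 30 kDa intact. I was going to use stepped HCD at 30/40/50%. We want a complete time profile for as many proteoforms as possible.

Give every precursor two MS2 scans: CID at 25% normalized energy to identify it, and HCD at 80% to quantify it. Intact proteoforms shed reporters poorly at sequencing energies, so your stepped method may deliver all six time points for only a quarter of cysteine-containing identifications, however sensible those profiles look. Separate scans cost roughly 30% of identifications but should about double the complete profiles. Even then, expect only around 60% of cysteine-containing identifications to be complete. These settings rest on limited evidence, so count complete profiles in a pilot on your instrument.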